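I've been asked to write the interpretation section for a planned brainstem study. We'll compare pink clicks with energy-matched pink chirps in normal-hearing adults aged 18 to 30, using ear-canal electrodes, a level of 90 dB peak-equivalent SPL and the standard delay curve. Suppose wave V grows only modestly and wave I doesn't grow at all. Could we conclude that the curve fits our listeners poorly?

That inference assumes that changing the timing leaves the size of every contribution intact. But if a contribution is itself built from several inputs, retiming them can change its size. A disappointing total could then come from well-aligned pieces that have become smaller.

My vulnerable piece is the basal response, since the base receives both its own frequencies and our strong low ones. Wave I leans heavily on it. I could end up rejecting a sound delay curve and spending months fitting another.

So the answer is no. At this level, chirps cut basal amplitude, probably by desynchronizing the two drives at one place. A pink tilt increases the cut and adds nothing to the percentage apical gain, leaving even wave V with less benefit than white would give. Our supposed result is what I should expect anyway, though the evidence is still thin.

I'll ask for a white pair too, and for derived bands from all four stimuli, using matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. After subtracting successive responses, I'll align click and chirp within each band and compare their sizes. Pure realignment cannot make a band smaller, so negative basal changes would reveal a competing effect. I'll check whether those account for the broadband result before blaming the curve.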